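Silicone sheets are laid in tissue to sample its pollutants. They also soak up fat, which brings its own pollutant load, so crediting the whole extract to the silicone inflates the concentration. Each sheet needs correcting for its own weight gain.

Gut microbiologists measure the acids that bacteria make from digested food. Some acid arrives with the food, however, and a water control contains none of that, so production is overstated unless each culture's starting level is measured. Both methods assign to one source a sum drawn from two.

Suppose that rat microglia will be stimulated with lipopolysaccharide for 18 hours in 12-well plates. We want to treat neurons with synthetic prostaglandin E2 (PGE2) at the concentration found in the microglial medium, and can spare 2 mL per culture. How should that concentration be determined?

One compound must be quantified among its relatives, and any detector that answers to several will add them together. With an ELISA, other cyclooxygenase products could enter the total as the fat's pollutants and the food's acids do, and the neurons would be overdosed. Here a starting sample cannot help, because the extras accumulate alongside PGE2.

In activated macrophage supernatants, PGE2 ELISAs can read notably above liquid chromatography with tandem mass spectrometry (LC-MS/MS), probably through such cross-reaction. Laboratories differ on this, and for microglia it is a suspicion to test. Snap-freeze paired aliquots, add 2–3 ng of deuterated PGE2-d4 per mL to one before extraction, and quantify it by LC-MS/MS against a standard curve. Assay the other by ELISA to see whether the kit agrees. Dose from the LC-MS/MS value, taking 1 ng/mL as 2.84 nM.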